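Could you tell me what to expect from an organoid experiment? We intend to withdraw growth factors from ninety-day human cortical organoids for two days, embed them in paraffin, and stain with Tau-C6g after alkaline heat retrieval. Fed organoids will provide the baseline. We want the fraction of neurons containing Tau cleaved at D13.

Both your groups could contain the target, so neither shows what the antibody does in its absence. Without such a specimen, binding to other molecules gets counted as the one you want.

Tau-C6g labels something unidentified in paraffin sections of mouse brain that lacks its epitope. I can't say that organoids will behave alike, but I'd be prepared for labelled neurons in both groups and an inflated fraction.

Staining alone won't demonstrate the cut. To trust it, you'd need blank Tau-knockout organoids and loss of signal after preadsorption with cleaved Tau. I would first freeze some organoids and blot about 20 µg of lysate under denaturing conditions. Make a standard from 200 ng of recombinant human Tau and 330 ng of active Caspase-6, incubated at 37°C for one and four hours. Believe a band of Tau's size if knockout lysate and undigested Tau lack it. If none appears, call the result inconclusive, since this antibody can detect the standard yet miss cleaved Tau from tissue.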